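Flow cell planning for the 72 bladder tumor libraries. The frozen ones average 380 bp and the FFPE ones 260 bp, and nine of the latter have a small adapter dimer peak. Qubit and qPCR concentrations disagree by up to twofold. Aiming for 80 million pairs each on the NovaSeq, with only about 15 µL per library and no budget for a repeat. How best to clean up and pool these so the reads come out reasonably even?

I'd clean up the nine, then balance everything using a shallow sequencing run.

- Bring those nine to 50 µL, do a 0.8x bead cleanup, elute in 17 µL and recheck the traces. Try one first, using 0.9x if yield is scarce.
- Quantify by qPCR from 1 µL, correcting for each library's size. Trust it over Qubit, which also counts unamplifiable DNA.
- Make separate equimolar frozen and FFPE pools using a third of each library, pipetting at least 2 µL.
- Sequence on a MiSeq Nano or iSeq, then adjust by read counts.

Run the pools in separate lanes, since shorter fragments cluster preferentially. You need 5.8 billion pairs, so book about 7 billion. If a pilot is unaffordable, sequence part of your allocation first and rebalance the remainder.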